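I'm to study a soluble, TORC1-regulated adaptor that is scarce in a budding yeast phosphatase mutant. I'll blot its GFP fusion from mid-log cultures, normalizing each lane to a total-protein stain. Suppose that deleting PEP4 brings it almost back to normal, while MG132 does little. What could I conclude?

Uneven loading wouldn't explain it, given the normalization. But I'd be treating a broad disruption as a narrow one, and whatever else it disturbed would be counted toward my chosen function. Modelers meet this when they shuffle a neural network's weights: learned wiring looks indispensable, probably because shuffling also destabilizes activity.

My shuffle is the deletion. Besides stopping digestion, it might shift amino acid pools and TORC1 signaling, so that the adaptor is never marked for destruction. That's untested, but I could end up naming the wrong compartment.

So I could say only that the loss requires Pep4, since even strong rescue can occur with no sign of vacuolar entry. To say more, I need the rescued GFP inside CMAC-stained vacuoles, plus luminal signal and free GFP near 27 kDa when Pep4 is present. I'll also run extracts with and without phosphatase treatment, and suspect an upstream effect if the deletion reduces phosphorylation.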